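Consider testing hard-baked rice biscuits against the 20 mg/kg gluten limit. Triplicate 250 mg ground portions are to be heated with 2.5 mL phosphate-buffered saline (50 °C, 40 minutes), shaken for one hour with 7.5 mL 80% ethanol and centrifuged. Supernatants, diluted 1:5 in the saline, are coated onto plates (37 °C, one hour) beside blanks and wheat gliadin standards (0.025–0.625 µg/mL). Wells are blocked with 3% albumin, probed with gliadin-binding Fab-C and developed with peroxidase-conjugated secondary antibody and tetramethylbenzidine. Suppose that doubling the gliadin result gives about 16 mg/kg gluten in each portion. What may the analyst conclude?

Your result corresponds to 8 mg/kg gliadin, or 0.04 µg/mL in the well after the 200-fold overall dilution. That is within the curve, but recovery need only fall below 80% for the true gluten content to exceed the limit.

The standard is already dissolved, whereas the biscuit's gliadin has been baked. Heat links much of it into disulfide-bonded aggregates that saline and 60% ethanol extract poorly without a reducing agent. Losing half or more to the pellet is quite plausible, and the standards suffer no such loss.

The sample's gliadin must also compete with other extracted material for the plastic, while the standard coats alone. That would lower the reading further. Agreement among triplicates reveals neither bias.

You cannot conclude that the biscuits comply. Gluten has been detected, 16 mg/kg is probably an underestimate, and the true level may well exceed 20 mg/kg. Re-extract with a reducing, disaggregating cocktail and use a compatible validated assay, such as the R5 sandwich ELISA. Check recovery with biscuits containing known gluten added before baking, since spiking afterwards would miss the extraction loss.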